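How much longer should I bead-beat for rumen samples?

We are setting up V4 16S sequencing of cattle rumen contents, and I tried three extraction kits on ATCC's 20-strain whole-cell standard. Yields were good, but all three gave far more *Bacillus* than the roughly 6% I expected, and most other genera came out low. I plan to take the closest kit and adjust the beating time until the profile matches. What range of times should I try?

Leave the timer alone for now. That product can give 30% or more *Bacillus* with methods that work well on other material, which pushes the other shares down. The cause is unknown, and tough cell walls would predict a shortage. Tuning lysis to the label could make your rumen profiles worse, so test the standard first.

1. Get a second whole-cell mock from a different supplier, ideally one resembling a gut community. This matters most, because it helps separate product effects from kit effects. Extract both at least in duplicate with every kit, alongside blanks and split, unpooled samples from three or more cows.

2. Sequence a matching DNA standard. It exposes errors after extraction, though it cannot tell a bad kit from an odd cell preparation.

3. Multiply each strain's cell fraction by its 16S copy number, then divide by the sum of those products to get expected shares. Calculate observed-to-expected ratios and Bray-Curtis dissimilarity by genus, since exact variants can inflate richness.

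4. Look into absences. Standard V4 primers amplify *Cutibacterium* poorly, and *Salmonella* may be assigned only to family.

5. Compare patterns, aiming for errors within roughly 1.5-fold for DNA and threefold for cells. If all kits severely distort one mock alike and recover the other, report the distorted mock but leave it out of the ranking. If one kit alone fails both, suspect that kit. If everything fails, inspect the shared steps.

6. Choose using the interpretable mock, blank contamination and practicality. Kit differences within a cow should be much smaller than differences between cows.

The evidence behind these numbers is thin, so check *Bacillus* by qPCR and try another lot if you can. Kits that agree may still share a bias, and success with rumen contents won't validate low-biomass material.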